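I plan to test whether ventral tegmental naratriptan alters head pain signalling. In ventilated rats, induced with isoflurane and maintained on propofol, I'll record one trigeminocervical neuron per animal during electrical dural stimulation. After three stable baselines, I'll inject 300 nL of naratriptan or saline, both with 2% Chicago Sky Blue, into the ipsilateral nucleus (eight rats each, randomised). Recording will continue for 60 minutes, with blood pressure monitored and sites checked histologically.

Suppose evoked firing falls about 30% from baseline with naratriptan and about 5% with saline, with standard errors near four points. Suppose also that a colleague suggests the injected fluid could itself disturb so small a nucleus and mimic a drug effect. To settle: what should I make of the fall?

Your colleague's concern has a physical basis. Microinjection is easiest to interpret in structures much larger than the bolus, where most neurons escape distortion and the drug stays within the target. The ventral tegmental area only partly meets those conditions. A 300 nL bolus is a sphere about 0.8 mm across, or roughly 1.4 mm once distributed through extracellular space, which is comparable to the nucleus itself.

However, your saline animals receive the same volume, cannula and dye, under the same anaesthesia and repeated stimulation. Together these produce a fall of about 5%, indistinguishable from zero. To explain the result, the same fluid disturbance would need to be six times as effective in the naratriptan group. With randomised animals and comparable solutions and placements, there is no good reason to expect that.

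Spread matters more for naming the site of action. Some drug could reach adjacent tissue, such as medial substantia nigra, and the dye does not mark naratriptan's exact boundary. Action in the periaqueductal grey is less likely, given dilution over a couple of millimetres. Spread limits anatomical precision, but any resulting inhibition would still be a drug effect.

I would read the fall as naratriptan inhibiting dural-evoked trigeminocervical firing by about 25 percentage points beyond vehicle. The standard error of that difference is about 5.7, giving a 95% interval of roughly 13 to 37 points. With placements confirmed and blood pressure steady, you can attribute it to drug delivered in and around the ventral tegmental area. Your saline group already answers the volume objection.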